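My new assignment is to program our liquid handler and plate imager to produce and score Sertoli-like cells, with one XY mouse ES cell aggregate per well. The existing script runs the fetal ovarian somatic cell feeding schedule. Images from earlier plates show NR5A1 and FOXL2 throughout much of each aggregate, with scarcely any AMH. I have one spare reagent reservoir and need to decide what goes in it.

That reservoir should hold a WNT inhibitor, since this schedule favors ovarian fate regardless of sex chromosomes. I considered a BMP blocker, given embryonic biology, but Sertoli-like cells become functional with BMP4 present. My day 4 dispense will deliver final concentrations of 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9, in the preferred 10% KnockOut Serum Replacement. I must allow for residual well volume so that IWR1 really reaches 20 μM. I will image around day 8, scoring SOX9 with AMH and checking PAX8, against wells given only vehicle in place of IWR1.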